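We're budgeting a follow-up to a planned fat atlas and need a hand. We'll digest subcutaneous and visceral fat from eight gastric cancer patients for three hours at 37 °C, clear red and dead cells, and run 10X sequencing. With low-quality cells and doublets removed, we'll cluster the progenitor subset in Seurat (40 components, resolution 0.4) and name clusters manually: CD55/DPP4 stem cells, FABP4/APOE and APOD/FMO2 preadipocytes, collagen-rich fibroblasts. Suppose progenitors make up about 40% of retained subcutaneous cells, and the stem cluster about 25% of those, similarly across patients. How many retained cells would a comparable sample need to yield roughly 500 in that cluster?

Let's start with the two fractions. Progenitors are 40% of retained cells and the stem cluster is 25% of those, so the cluster makes up 10% of what we retain. Before we divide, we should check that this figure will carry over to the next sample.

Droplet sequencing relies on small, sturdy cells that stay in suspension, and mature adipocytes are large, fragile and buoyant. We will lose essentially all of them, which would matter greatly if we wanted the composition of intact fat. But our target cells pellet with the stromal vascular fraction, and our 10% is already measured among retained cells, so that loss needs no further correction.

Next we have the three-hour warm digestion, which can induce stress genes and favour some populations over others. That could move the boundary between stem cells and preadipocytes, and we would need about 6,250 cells if the cluster fell from 10% to 8%. However, the observed fraction already includes the digestion's effects, and it is similar across patients. With the same depot, protocol and filtering, we have little reason to expect a large shift. Mapping the new cells onto the atlas labels will keep the cluster definition consistent.

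So we divide 500 by 0.10 and budget for about 5,000 retained cells per comparable subcutaneous sample, giving roughly 2,000 progenitors and 500 cells in the CD55/DPP4 cluster. Sampling alone gives a standard deviation of about 21 cells, so if 500 is a firm minimum, 5,500 to 6,000 provides a sensible cushion. These are cells remaining after quality and doublet filtering, so we should scale the number loaded using the atlas's own loaded-to-retained yield. At an illustrative 50% yield, we would load about 10,000 to retain 5,000.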